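A splicing reporter is meant to tell you whether a short sequence changes where RNA is cut and joined. Each candidate is judged against a supposedly neutral insert. When that insert happens to carry a suppressing motif, genuine suppressors seem to do nothing, and harmless sequences seem to promote splicing.

People who image forces in embryos have a related difficulty. Their no-load control, a sensor with one attachment removed, can report more tension than the intact sensor, possibly through altered folding or stray binding. The tissue then appears to be under negative tension. The mechanisms differ, but both fields can mistake a control's behaviour for the sample's.

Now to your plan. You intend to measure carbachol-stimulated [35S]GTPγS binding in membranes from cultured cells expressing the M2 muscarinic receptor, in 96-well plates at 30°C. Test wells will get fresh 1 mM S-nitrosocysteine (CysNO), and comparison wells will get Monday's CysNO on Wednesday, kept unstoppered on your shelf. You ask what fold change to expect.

Monday's solution is your neutral insert and your no-load sensor. In rat brain sections, CysNO left that long in light and air leaves hardly any receptor response, probably because of something formed as it decays. Fresh CysNO enhances muscarinic responses there. If your membranes behave alike, expect a large, unstable ratio that mostly reflects suppression of the comparison wells. You could report enhancement even if fresh donor did nothing. That remains a suspicion in your preparation, so I cannot offer a number.

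To settle it, stop counting aged donor as inert and give it its own treatment group. Add untreated and pH-matched vehicle wells, measure basal binding throughout, and calculate fold changes from the untreated net response. Keep the old stock as a control only if it matches both. Then ask whether fresh S-nitrosoglutathione reproduces any enhancement, and whether 1 mM reduced glutathione during labelling removes it.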